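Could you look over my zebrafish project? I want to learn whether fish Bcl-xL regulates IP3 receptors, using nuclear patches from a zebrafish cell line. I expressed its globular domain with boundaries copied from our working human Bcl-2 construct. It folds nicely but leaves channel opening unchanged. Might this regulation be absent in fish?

Test the complete fish protein before proposing a species difference. Your boundaries remove the membrane anchor, which purified Bcl-2 can spare but human Bcl-xL seems to need for IP3R1 inhibition. The fish requirement needs its own test.

Confirm the tail by intact mass, because bacteria can trim it. Since folded protein can still be inactive, check that 8–500 nM suppresses liposome dye release triggered by 100 nM Bax and 20 nM cBid. Then patch both versions at 0.1, 0.3 and 1 µM alongside vehicle and Bcl-2, using submaximal IP3.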